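Samples go on changing after preparation unless something stops them.

In plasma kept for many months at −80°C, apolipoprotein F slips off the LDL particles that carry it. Anyone measuring only those particles underestimates how much they originally held, even if the tube has never thawed.

Similarly, unfixed, thawed brain digests itself during a warm soak in Golgi-Cox stain, leaving fewer neurons and spines to be seen. Both measurements end up reflecting the wait as well as the original specimen.

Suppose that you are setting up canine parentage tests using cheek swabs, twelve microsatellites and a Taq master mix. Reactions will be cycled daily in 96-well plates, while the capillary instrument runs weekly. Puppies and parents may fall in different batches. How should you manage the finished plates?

The batches will wait unequal times with enzyme present, so older ones may have changed more. Taq corresponds to the brain's enzymes, and the allele, like the plasma protein, could turn up in another peak, creating a false parental mismatch.

Specifically, A-tailed fragments can gain a second untemplated base even at 4°C, probably from Taq, until the longer form dominates. This panel needs its own check. Despite the plasma example, freezing does protect PCR products over a week.

1. Limit Taq and final extension to what complete tailing needs, since both encourage excess addition.
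2. Freeze plates at −20°C as soon as cycling ends.
3. Cycle one validation batch on an instrument day and size it immediately.
4. Rerun frozen and refrigerated portions a week later, looking for growth one base above each allele.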